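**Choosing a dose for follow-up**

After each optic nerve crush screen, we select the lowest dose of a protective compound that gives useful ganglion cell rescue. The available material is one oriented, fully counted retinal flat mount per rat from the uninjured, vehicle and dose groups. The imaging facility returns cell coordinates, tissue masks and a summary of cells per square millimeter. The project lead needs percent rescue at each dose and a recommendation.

1. Recalculate the facility's densities before ranking doses. Losing cell-poor edge tissue during dissection raises density, so a fragile group can appear protected. The same loss depresses total counts.
2. Register all masks by optic disc and superior mark, so that positions correspond anatomically.
3. Remove relief gaps to preserve overlap. Unroll narrow concentric rings into centered rows in angular order, skipping the cuts, carrying counts along and leaving damaged spots blank.
4. Take a single intersection across every group, including both controls. Separate regions for each dose would bring the bias back.
5. Compute each rat's density within it, then use group means to calculate percent rescue = 100 × (dose − vehicle) / (uninjured − vehicle). All three terms now describe the same place.
6. Choose the lowest dose meeting the agreed target, resampling rats to assess uncertainty.
7. Show the whole-mount calculation as well. The usual size of this bias is poorly established, so check whether it changes your choice. State that rescue outside the shared region was not assessed.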